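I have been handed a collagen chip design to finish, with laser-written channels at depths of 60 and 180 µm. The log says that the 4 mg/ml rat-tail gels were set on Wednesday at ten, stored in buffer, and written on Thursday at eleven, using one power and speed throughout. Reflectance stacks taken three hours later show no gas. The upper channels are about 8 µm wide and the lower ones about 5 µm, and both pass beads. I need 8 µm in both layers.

Most people would first raise the dose for the deeper layer, and I think that is right here. I would hesitate if the collagen had been written just after setting, because lumens then close as their bubbles collapse, and gel age would need fixing first. But these gels had spent 25 hours in buffer, and both layers remain open without gas. What I am seeing is the ordinary narrowing of horizontal channels with depth.

I will keep the casting schedule and the upper settings. In a spare gel of the same age, I will write lines at 180 µm at progressively slower speeds, since dose follows power divided by speed. After the bubbles clear, I will measure the cross-sections by reflectance and pick the speed that gives 8 µm. I should avoid overshooting towards 12 µm, where cells could enter side by side. Then I will write the full chip with a separate setting for each layer, check it with 0.5 µm fluorescent beads, and hand it over for seeding.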